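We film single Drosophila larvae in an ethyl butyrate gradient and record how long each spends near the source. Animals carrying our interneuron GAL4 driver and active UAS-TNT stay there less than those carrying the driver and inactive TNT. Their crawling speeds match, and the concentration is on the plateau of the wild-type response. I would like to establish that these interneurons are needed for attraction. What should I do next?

Track larvae carrying active TNT without a driver. That strain can apparently blunt attraction unaided, even at a saturating dose, and neither inactive TNT nor normal speed excludes this. Evidence is limited, so check it in your arena.

Cross both TNT lines to your background strain, and pilot their offspring beside driver with inactive TNT. Fix the lowest concentration giving robust, similar attraction in all three, then film all four genotypes together. Claim a requirement at that dose only if silenced larvae spend significantly less time near the source than both driverless active-TNT larvae and your existing control.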